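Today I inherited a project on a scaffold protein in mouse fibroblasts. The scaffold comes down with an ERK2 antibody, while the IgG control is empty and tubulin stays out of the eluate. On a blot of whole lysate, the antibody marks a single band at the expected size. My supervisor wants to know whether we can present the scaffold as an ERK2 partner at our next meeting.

I should repeat this pulldown in ERK2-knockout lysate beside wild type, probing every input, IgG and IP lane for ERK1 as well as ERK2 and the scaffold. That single band only tells me about unfolded proteins. Native ERK1 might bind the antibody and bring the scaffold along without disturbing either negative control. Losing ERK1 and the scaffold from the knockout eluate, with both still in the lysate, would show that recovery needs ERK2. Finding both above IgG would mean the antibody cross-reacts, leaving ERK2 a possible but unproven partner.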